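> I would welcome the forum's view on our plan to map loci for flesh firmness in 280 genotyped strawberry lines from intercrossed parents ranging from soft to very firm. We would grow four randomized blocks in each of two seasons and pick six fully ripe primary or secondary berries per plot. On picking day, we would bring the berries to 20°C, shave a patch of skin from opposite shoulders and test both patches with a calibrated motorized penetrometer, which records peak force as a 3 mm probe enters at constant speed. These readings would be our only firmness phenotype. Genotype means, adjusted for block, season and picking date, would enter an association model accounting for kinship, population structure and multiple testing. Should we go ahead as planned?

Your plan depends on whether a berry's peak force still reflects its genotype after everything between field and probe, so I would trace that route.

At picking, the main danger is unequal ripeness, since strawberries soften quickly and lines ripen on different days. Taking only fully ripe fruit and adjusting for picking date addresses that reasonably well. Colour is an imperfect guide to maturity across genotypes, but firmness at visible ripeness is the trait that growers and breeders care about. Restricting the sample to primary and secondary berries also limits differences caused by fruit position and size.

In the laboratory, storage and temperature could alter texture, but you test on the same day at 20°C. Skin strength could masquerade as flesh firmness, but shaving removes the skin and its achenes. The first puncture might damage the second site, although that is unlikely with a 3 mm probe on opposite shoulders of large berries. The motor removes variation in how quickly an operator pushes.

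Could one kind of reading be too narrow? Peak force combines compression and shear, and it will not distinguish cell wall strength from turgor or cell packing. That would matter if you were claiming a mechanism or predicting shelf life. For locating flesh firmness loci, it is a direct measure of the trait, and parents ranging from soft to very firm should provide ample variation.

The readings then become genotype means, each based on up to 48 berries from eight plots over two seasons. Paired punctures therefore do not inflate the association sample size. Firm lines may share ancestry and many irrelevant alleles, but your kinship and structure terms address that, and you correct for multiple testing. With 280 lines you may miss small effects, which limits the map's completeness without undermining the loci you detect.

I find no remaining problem that justifies another measurement or control, and I am confident that the design suits the question. Go ahead as planned.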